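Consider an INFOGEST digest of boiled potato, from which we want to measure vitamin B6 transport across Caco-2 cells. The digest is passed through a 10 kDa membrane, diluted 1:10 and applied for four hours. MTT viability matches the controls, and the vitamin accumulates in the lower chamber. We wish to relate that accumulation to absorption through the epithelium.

The telling detail is that MTT is the only check, and it measures metabolism rather than tightness. Accumulation follows

Flux = concentration × (normal permeability + damage-induced permeability).

Flux therefore represents absorption only when the last term is small. Leaks also conduct ions, so electrical resistance (TEER) reveals them. At 1:10, 10 kDa filtrate sharply lowers TEER even though intact enzymes are gone.

Dilution reduces damage but also signal, so we need a cleaner sample. Centrifuge (4,500 × g, 10 minutes, 4°C), ultrafilter through 3 kDa (4,000 × g, 60 minutes, 4°C), check vitamin recovery and filter at 0.22 µm. This generally permits 1:10, while 1:5 depends on the food. Standard DMEM contains B6, so validate a B6-free medium.

Next, treated TEER changes by a handling factor times a digest factor. Medium-only wells experience handling alone, so division isolates the digest:

Normalized TEER = 100 × (treated after/before) / (control after/before).

Require 80% of control for both this and viability, diluting further otherwise. Since laboratories obtain mixed results, test potato and water digests yourself at four hours.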